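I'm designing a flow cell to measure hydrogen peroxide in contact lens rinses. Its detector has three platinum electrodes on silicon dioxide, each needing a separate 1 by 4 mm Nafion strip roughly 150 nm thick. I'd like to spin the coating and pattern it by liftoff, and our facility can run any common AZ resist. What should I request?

Ask for openings in 15–20 µm of AZ 4620. The customary 1–2 µm sounds generous for a 150 nm coating, but much deeper resist helps spin-cast Nafion pattern and release properly. That advantage hasn't been rigorously measured, so look for an undamaged resist pattern after coating and three complete strips with clean gaps after liftoff. Testing thinner layers first would make sense if thick resist required lengthy development or cost you necessary resolution. With millimeter-wide strips and the process on hand, order the thick layer.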